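Anyone preparing baculovirus as a delivery vehicle would assume that a final filtration is harmless if the titre holds. Yet I read that a concentrated stock can come through still delivering genes while delivering far less of its packaged protein, probably because the loose envelope tears.

Yeast stress granules set a similar trap. After mild heat, a protein can form visible foci yet fail to pellet with the usual granule markers, probably because its association breaks during lysis. Crosslinking the cells first reveals it.

Both times, a durable signal vouches for a preparation that has lost something delicate.

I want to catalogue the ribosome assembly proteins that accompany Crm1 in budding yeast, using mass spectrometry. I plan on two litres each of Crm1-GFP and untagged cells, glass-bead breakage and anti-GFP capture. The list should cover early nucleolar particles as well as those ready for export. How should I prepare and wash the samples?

An exportin holds its cargo temporarily, so that contact is my delicate component. Abundant Crm1 peptides would reassure me as falsely as the titre or the granule markers, while whole classes of partners went missing.

I can't deduce a buffer from those cases, and here the known remedy needs no crosslinker. Standard Tris/acetate/magnesium/Triton buffer works for assembly-factor baits but can cost Crm1 all its pre-ribosomes. A phosphate formulation retains 35S, 27S and 20S without added Ran, although the reason is unsettled.

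So I'll lyse directly in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate, protease inhibitors and 0.5% NP-40 Alternative. I'll dilute the detergent to 0.2% for binding and washing, and require pre-40S and pre-60S proteins on the list before interpreting any omission.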